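A Nissl stain is meant to reveal every neuron, so that those carrying a delivered gene can be counted. After high vector doses, however, some of the strongest expressers lose the stain, possibly because overexpression disturbs protein synthesis. Delivery is then underestimated.

Likewise, marker proteins are used to confirm that a genetic label has reached the right neurons. Cells whose marker was recently suppressed can still be labelled, perhaps because the enzyme that activates the label lingers. Rejecting them as mistakes understates the treatment's effect. Both methods disqualify cells for having responded.

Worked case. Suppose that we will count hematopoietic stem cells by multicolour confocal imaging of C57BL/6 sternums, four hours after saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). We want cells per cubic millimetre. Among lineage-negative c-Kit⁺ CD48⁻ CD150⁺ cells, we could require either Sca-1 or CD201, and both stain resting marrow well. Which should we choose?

Here too, membership depends on a stain applied after treatment, and any cell that stops displaying it vanishes from the count. CD201 corresponds to the fading neuronal markers, since it is known from flow cytometry to fall markedly within four hours of LPS. Requiring it would probably make occupied marrow look depleted. These cells carry no genetic label by which to recover them, so we must rely on their other surface markers.

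Choose Sca-1, and image CD201 in a separate channel, scoring it only after cells have been identified. The conventional definition appears stable by flow under these conditions, but the evidence is narrow and imaging thresholds differ. In a pilot, therefore, compare Sca-1 and c-Kit brightness between groups, and count femoral cells from the same mice by flow. If only the phenotype changes, both methods should show a steady total, with CD201⁻ cells rising as CD201⁺ cells fall.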